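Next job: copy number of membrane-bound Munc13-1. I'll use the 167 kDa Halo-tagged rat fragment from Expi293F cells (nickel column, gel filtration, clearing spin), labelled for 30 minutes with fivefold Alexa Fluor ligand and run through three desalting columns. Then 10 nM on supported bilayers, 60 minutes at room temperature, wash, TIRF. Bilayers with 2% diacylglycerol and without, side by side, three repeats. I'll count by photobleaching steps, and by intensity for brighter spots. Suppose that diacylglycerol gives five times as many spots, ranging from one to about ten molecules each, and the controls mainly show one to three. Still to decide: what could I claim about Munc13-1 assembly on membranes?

Let's follow one Munc13-1 molecule. It leaves gel filtration separated from large aggregates, gets a clearing spin, then spends half an hour with dye and passes through three desalting columns. Could it pick up partners here? It could, and desalting would not remove them. But it carries just one dye on its Halo tag, is then diluted to 10 nM, and goes onto both bilayers from the same stock. For preformed particles to explain our result, assemblies of up to ten would have to survive dilution and be captured almost exclusively by diacylglycerol. That is possible, but multivalent particles should also stick well to a control membrane that binds the protein, and there we mainly see one to three. We would consider this a minor contributor.

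Now our molecule spends an hour landing, diffusing and leaving. With diacylglycerol, its C1 domain holds it longer, giving it more chances to meet neighbours. During the wash, loosely held molecules depart, so we measure the retained population. Could neighbours merely share a diffraction-limited spot? With well-separated spots, fivefold higher density adds some pairs but hardly any groups of ten. They could, however, gather on a small lipid domain without touching each other.

Finally, the laser comes on. Our molecule counts only if its dye is present and unbleached, so we tend to undercount, and intensity estimates for bright spots are approximate. That affects both conditions and would not create the difference.

We can claim that diacylglycerol promotes Munc13-1 recruitment and clustering on these bilayers, giving fivefold more wash-resistant spots and extending their size from mainly one to three up to roughly ten labelled molecules. We should show the normalized size distributions for each repeat. These counts do not establish a fixed oligomer size or direct protein contacts.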